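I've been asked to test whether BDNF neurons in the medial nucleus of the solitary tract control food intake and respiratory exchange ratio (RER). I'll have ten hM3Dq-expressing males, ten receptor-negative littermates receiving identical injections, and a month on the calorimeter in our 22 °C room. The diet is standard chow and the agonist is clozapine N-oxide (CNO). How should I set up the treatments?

The familiar worry is that CNO converts to clozapine and acts elsewhere, but the identically injected littermates cover that.

What remains open is how forcefully to stimulate cells that can influence the entire body. Gentle and forceful stimulation needn't yield the same phenomenon. Beyond some threshold the animal may power down generally, and any single function will then look as though I had selectively altered it.

Here, a mouse sliding towards torpor would eat less and show a lower RER, exactly as my hypothesis predicts. The littermates would look normal, since the slide depends on the targeted neurons. I'd come away with an exaggerated effect and apparently perfect controls.

I therefore won't simply borrow the standard 1 mg/kg. In this population it lowers body temperature and energy expenditure, probably because the activation is strong enough to induce something like torpor. Around 0.03 mg/kg should reduce intake and RER without that, although our expression level may shift the boundary.

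I'll allow three days for acclimation and three for baseline, then compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Temperatures will be taken before each injection and 2 and 24 hours afterwards. I'll read the traces hour by hour, because expenditure can recover in two hours while RER stays down for ten. The feeding experiments will use the lowest dose that works with temperature and expenditure unchanged.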